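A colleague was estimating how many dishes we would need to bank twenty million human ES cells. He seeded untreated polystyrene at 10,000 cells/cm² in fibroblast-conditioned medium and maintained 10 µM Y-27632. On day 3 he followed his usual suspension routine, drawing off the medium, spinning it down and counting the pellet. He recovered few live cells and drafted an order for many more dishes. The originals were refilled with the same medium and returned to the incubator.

Examine and trypsinize the original dish bottoms before ordering anything. Most of the living cells are probably still there. With sustained ROCK inhibition and conditioned medium, sparse human ES cells adhere to uncoated polystyrene and continue self-renewing. Their myosin II-dependent junctions weaken, so there are few colonies to catch the eye.

His assumption of nonattachment would have suited mTeSR on that plastic. On Matrigel, his present medium and dose would have produced obvious colonies. Dish type alone could not tell him where to harvest.

He should count both fractions in a fresh run, then divide the bank target by the viable yield per dish. For provisional scheduling, he can allow somewhat over 30 hours per doubling, reseeding at the same density every 3–4 days with inhibitor.

Before freezing, he should confirm Oct3/4, Nanog, three-germ-layer potential and colony formation on Matrigel without inhibitor. He should also obtain a karyotype, because support for this culture system comes from one laboratory and includes no chromosome data.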